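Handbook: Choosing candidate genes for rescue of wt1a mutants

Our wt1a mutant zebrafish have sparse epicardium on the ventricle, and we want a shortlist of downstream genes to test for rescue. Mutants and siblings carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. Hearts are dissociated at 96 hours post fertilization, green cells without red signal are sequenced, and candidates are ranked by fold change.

1. Before ranking genes, image intact hearts of both genotypes in single confocal sections, counting green cells with dim mCherry by region. Some ventricular epicardium is weakly red, so rejecting red cells removes tissue we hope to rescue and probably enriches for outflow tract.
2. If those cells are epicardial, collect all live EGFP-positive singlets, including the dim red ones. This matters most, because analysis cannot recover discarded cells.
3. Record each sample's double-positive fraction, and match ventricular coverage where possible. Losing wt1a apparently spares the outflow tract, so a regional shift can masquerade as gene regulation. Confirm that matched mutants retain the phenotype, since matching favors mild ones.
4. Check for enrichment of postnb and aldh1a2, and for low sarcomeric transcripts relative to cardiomyocytes, because real doublets still occur.
5. Label existing green-only libraries as probably enriched for outflow tract, and treat their rankings as provisional. General epicardial markers cannot clear them, since both regions express these. The size of the bias is unestablished, so judge it from your own images.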